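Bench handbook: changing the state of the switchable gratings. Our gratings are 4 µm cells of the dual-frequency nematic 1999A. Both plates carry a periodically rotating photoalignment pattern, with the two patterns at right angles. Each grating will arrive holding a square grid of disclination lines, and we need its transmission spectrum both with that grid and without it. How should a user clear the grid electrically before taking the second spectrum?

A spectrum taken after plain low-frequency drive could include leftover grid, which can partly return at switch-off.

1. Find the crossover frequency at working temperature, allowing for drive heating, which is considerable in 1999A.
2. Sweep at constant amplitude from above crossover to below it, hold, then switch off. This whole path leaves fewer defects. Allow tens of seconds for switching.
3. Inspect after relaxation at zero field, also without polarizers, since surviving lines can be faint between crossed ones.
4. Note any remaining defects, and take the spectrum once the grid is gone.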